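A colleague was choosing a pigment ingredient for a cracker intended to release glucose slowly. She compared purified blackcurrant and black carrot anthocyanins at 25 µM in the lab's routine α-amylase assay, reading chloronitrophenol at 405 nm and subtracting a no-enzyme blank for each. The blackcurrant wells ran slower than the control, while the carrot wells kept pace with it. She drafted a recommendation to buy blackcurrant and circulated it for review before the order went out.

Substrate hydrolysis produces a heat signal as well as color, and heat can be followed regardless of what absorbs light. That matters for this purchase because black carrot preparations, HPLC isolates included, can overstate chloronitrophenol release enough to cancel modest inhibition. Her blanks do not remove the effect. Blackcurrant inhibition shows up readily at 405 nm, so her comparison may be unfair.

She should hold the order and run single-injection calorimetry. The cell takes about 1 mM substrate (S0) at 37 °C, alone or with 100 µM of either pigment or commercial cyanidin-3-glucoside. After injecting amylase to about 5 nM, she should follow baseline-corrected power P until the reaction ends, integrate it for total heat Qtot, and calculate v = S0 × P/Qtot. Inhibition gives a weaker start and a longer run with similar total heat.

Experience differs among laboratories, so she must test her own lots again at 25 µM. If carrot inhibits there by heat alone, the calorimetric ranking should guide the purchase. Blackcurrant may still win, but the plate cannot establish that.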